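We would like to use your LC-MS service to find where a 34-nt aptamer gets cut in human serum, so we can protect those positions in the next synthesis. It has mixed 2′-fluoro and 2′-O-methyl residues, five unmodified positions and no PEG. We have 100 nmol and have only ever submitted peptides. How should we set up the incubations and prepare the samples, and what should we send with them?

Send us a short time course, extracted and desalted, aiming for 20 to 50% loss of parent so that the first cuts dominate. About 15 nmol should cover everything.

An aptamer like yours can last a day in one human serum and be half gone within an hour or two in another. First run a small gel pilot in three separate sera, from 5 minutes to 24 hours, and use the most active.

1. Incubate folded aptamer at 10 µM in 90% human serum at 37 °C. Use serum that has not been heat inactivated.
2. Take 100 µL (1 nmol) at 0, 0.5, 2, 8 and 24 hours, in duplicate, or earlier if the pilot shows fast loss. Stop with EDTA to 20 mM and freeze. For time zero, add the EDTA before the aptamer.
3. Digest with proteinase K, extract with phenol/chloroform at pH 8, then with chloroform. Avoid the acid or acetonitrile crash used for peptides, as oligos come down with the protein.
4. Desalt by oligonucleotide solid-phase extraction with volatile buffers, since sodium and potassium adducts spoil the spectra. Ethanol precipitation from ammonium acetate also works, but loses short fragments.
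5. Check a little on a denaturing gel, then send the rest dried or frozen in low-bind tubes.

Include a serum-only blank processed identically, a 24-hour buffer-only control and 1 nmol of untreated aptamer. We also need the sequence with every modification, linkage and end group marked, the expected mass, and your serum and cleanup details. Mark the submission as oligonucleotides from human serum, since they need negative-mode ion-pair LC-MS.

The five unmodified positions, especially any ribopyrimidines, and an uncapped 3′ end are the main suspects. Recheck binding after protecting them.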